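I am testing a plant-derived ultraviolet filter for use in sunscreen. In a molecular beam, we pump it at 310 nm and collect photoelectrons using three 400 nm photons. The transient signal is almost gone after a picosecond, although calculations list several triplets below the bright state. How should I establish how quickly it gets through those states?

An excited molecule usually keeps its hole when ionized, so it shows up well only if the probe reaches the cation with that hole. Your fading signal could therefore conceal a lingering triplet.

Assign a configuration and corresponding cation to each state, giving priority to triplets without a low-energy singlet partner. Compare each ionization gap, calculated at the excited state's geometry, with your 9.3 eV total. Unless all fall comfortably below it, use a more energetic probe or run transient absorption at 310 nm excitation. Only such a measurement can show whether population actually waits there.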